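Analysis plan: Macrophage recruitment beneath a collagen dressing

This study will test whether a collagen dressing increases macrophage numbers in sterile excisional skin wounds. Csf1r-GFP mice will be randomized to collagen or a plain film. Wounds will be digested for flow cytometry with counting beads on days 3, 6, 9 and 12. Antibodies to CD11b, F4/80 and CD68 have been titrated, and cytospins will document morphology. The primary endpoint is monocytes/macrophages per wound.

Cell definition. Only Ly6G− cells will count toward the endpoint. In infected mouse skin, Ly6G+ cells of probably non-monocyte origin can combine Csf1r-GFP, F4/80, CD68 and mononuclear morphology, and can accumulate later than monocytes. Neither marker agreement nor late sampling excludes them. Whether sterile wounds behave similarly is uncertain, so we will measure them at every harvest.

Gating. We will add Ly6C and the Ly6G-specific clone 1A8. Live CD11b+ singlets negative for CD19, CD90 and NK1.1 will be divided by Ly6G and Ly6C first. GFP, F4/80 and CD68 will then be scored against fluorescence-minus-one controls. Ambiguous subsets will be examined in separate CX3CR1-GFP mice, where absent signal would weigh against monocyte origin.

Reporting. We will compare each subset's counts between dressings by day, with the mouse as the unit. The value 100% minus percent Ly6G+ will be presented as the maximum monocyte/macrophage share, because it can include eosinophils and dendritic cells. An increase confined to Ly6G+ cells will be reported by phenotype and will not count as macrophage recruitment.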